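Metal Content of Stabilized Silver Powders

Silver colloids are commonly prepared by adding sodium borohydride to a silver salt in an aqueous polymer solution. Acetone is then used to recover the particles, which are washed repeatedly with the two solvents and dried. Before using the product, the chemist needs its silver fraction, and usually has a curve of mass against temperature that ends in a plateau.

Equating the plateau with silver can overstate the metal and make every subsequent dose too small. The reducing agent leaves sodium borate, which acetone can return to the solid during each wash and which persists after the polymer has burned. Sparse evidence puts its possible share near one fifth of the crystalline matter, so no fixed correction is justified. Regard the plateau as an upper limit. Establish the true fraction by nitric acid digestion of a known mass followed by plasma emission spectroscopy, and calculate doses from that result.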